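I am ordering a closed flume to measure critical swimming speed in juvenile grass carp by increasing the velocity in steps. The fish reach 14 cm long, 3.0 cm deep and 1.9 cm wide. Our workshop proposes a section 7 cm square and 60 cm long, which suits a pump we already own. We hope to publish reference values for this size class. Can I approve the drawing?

The usual rule accepts any fish blocking under 10% of the section, but at your 9%, expect speeds a fifth to a quarter lower than in a roomy flume. Tail clearance does not prevent this, and the standard blocking correction recovers only about a fifth of the loss.

Have it redrawn. Your largest fish's area is A = π × depth × width / 4 = 4.5 cm², and the side should be √(A/b), where b is fractional blockage. For reference values, use b = 0.02, giving 15 cm. If pumping limits you, 10 cm stays below 5%, a precautionary ceiling that remains unproven.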